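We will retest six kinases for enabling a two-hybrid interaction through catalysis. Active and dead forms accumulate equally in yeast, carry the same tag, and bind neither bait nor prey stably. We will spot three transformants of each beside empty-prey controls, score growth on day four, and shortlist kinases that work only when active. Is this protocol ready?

Unstable dead mutants are the usual worry, but yours accumulate normally.

A subtler issue is that growth reports success by any available means. Salmonella selected for exporting a resistance protein through the flagellum, for example, often survive by using a different channel. In two-hybrid work, a dead kinase can probably sustain growth by bridging the partners, so that a real bait kinase is rejected unless mammalian phosphorylation and binding assays rescue it. A bridge must hold both proteins, however, and these kinases hold neither. Proceed as drafted.

1. Spot the active and dead forms with their controls.
2. Drop irreproducible or prey-independent hits.
3. Shortlist those that need activity as candidates for phosphorylating the bait.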